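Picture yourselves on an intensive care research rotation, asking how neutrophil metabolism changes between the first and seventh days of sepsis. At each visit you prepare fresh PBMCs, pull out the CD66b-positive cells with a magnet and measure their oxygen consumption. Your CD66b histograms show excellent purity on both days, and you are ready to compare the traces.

Now, whose respiration did you measure? In septic blood, some monocytic cells can carry a little CD66b, enough to reach your magnet and your positive gate. If their share changes during the week, you could mistake that for altered neutrophil metabolism. We don't yet know how common this is, so put CD14 in every purity tube. Keep monocytes inside your scatter gate and display CD14 against CD66b. Count the CD66b-bright, CD14-negative granulocytes separately from the CD66b-dim, CD14-positive monocytic cells, and report both. If your conclusion concerns neutrophils, sort that first population before measuring respiration.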